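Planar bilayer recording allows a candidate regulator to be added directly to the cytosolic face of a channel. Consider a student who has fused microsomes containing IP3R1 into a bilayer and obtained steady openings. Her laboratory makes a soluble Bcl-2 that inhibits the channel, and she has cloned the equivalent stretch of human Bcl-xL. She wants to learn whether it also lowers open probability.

She should first make full-length Bcl-xL, residues 1–233. The soluble design omits the C-terminal membrane anchor, which purified Bcl-2 can spare but Bcl-xL appears to need to inhibit IP3R1. Copying the relative's construct therefore invites a false negative.

Next she should confirm the tail by intact mass. Bacteria can clip it, and neither an N-terminal tag nor an ordinary gel reveals the loss.

She should then establish activity on a separate membrane, since anchorless Bcl-xL can be helical, more heat-stable and still inactive at working concentrations. To do so, she titrates 8–500 nM protein against dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Good protein should halve release, relative to samples without Bcl-xL, at a few tens of nanomolar.

In the bilayer, she compares 0.1, 0.3 and 1 µM protein with vehicle at submaximal IP3, because saturating agonist can hide inhibition. The anchor requirement rests on limited patch-clamp evidence, so she should run her truncation alongside, with purified anchorless Bcl-2 as the positive control.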